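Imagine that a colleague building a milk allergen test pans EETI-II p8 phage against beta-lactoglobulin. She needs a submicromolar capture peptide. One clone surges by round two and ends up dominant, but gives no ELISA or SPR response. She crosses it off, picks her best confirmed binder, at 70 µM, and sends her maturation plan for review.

Most people would likewise start from the confirmed binder alone. However, in such libraries a dominant, assay-negative clone can mature to submicromolar affinity. Though that rests on one case with a different protein, it justifies a quick test.

She should pan matched amounts of the crossed-off clone and unmodified scaffold once, with and without beta-lactoglobulin, and titer without amplifying. If recovery is target-dependent and surpasses the scaffold's, she should mature both candidates, varying their never-randomized loops on p8 before switching to p3, and choose among the descendants by SPR.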